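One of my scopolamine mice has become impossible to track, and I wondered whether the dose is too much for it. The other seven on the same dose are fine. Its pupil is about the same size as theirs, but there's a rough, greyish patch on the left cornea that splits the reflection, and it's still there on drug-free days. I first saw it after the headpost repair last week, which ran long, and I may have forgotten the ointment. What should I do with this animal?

Take this mouse off the experiment and have your vet see it today. It most likely has a corneal injury from drying during the long repair, possibly now ulcerated. The dose is unlikely to be the cause, given the timing, the normal pupil and a patch on one eye that persists off the drug. The rough surface splits the reflection, which defeats the tracker.

1. Pause scopolamine and head fixation. Scopolamine reduces tear production, so it could slow healing.

2. Ask for a fluorescein stain. Uptake means an open defect that needs treatment, while an unstained patch suggests scar or mineral deposit. Have the vet check the blink and look for stray cement, since either problem could keep the injury going.

3. Use plain sterile eye lubricant in the meantime. For an ulcer, expect a topical antibiotic and pain relief. Avoid steroid drops or combination ointments containing them, which can worsen an ulcer badly.

4. Check the eye and body weight daily. Squinting, discharge, a spreading white or yellow area, bulging or weight loss needs urgent review. A deep or perforated ulcer, or pain you cannot control, may mean euthanasia.

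5. Restain in about a week, or when the vet advises. Superficial defects usually heal within days, so one still present after a week may leave a scar. Resume only when the vet agrees, the stain is negative and the reflection is single and sharp.

If a scar remains but the mouse is comfortable, you could track the right eye with a fresh calibration, provided your protocol allows it. For visually driven measurements I would exclude the animal, because the opacity also degrades its vision. Record the reason as a corneal injury and flag all its sessions since the repair.

Leave the other seven on their current dose. For future surgery, put ointment in both eyes at induction, recheck it every 20 to 30 minutes, and keep the lamp off the eyes.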